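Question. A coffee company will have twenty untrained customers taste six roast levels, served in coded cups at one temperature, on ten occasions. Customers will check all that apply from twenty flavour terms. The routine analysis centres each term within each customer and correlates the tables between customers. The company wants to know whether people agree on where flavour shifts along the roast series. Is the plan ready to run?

Model answer. The judges share a list, but nothing ensures that they use it alike. Observers who detect the same difference may express it through different entries, so an entry-by-entry comparison can count their agreement as disagreement.

Between the same two roasts, one customer might switch from "fruity" to "smoky", and another from "sour" to "burnt". Centring removes their overall fondness for each term, but cannot connect "smoky" with "burnt". The company could miss a boundary that most customers taste. How much vocabularies diverge among these drinkers is unknown, so the analysis should test for it.

The tasting can stand, but agreement should come from distances between roasts within each customer's usage. Apply principal component analysis to each customer's centred, unstandardised proportions, retaining 95% of the variance, and obtain the fifteen unique Euclidean distances. Correlate these between customers, leaving out the diagonal, and jackknife customers for a confidence interval. If vocabulary is concealing agreement, this correlation should clearly exceed both the term-level one and the chance level from shuffled roast labels. Report the term correlation as shared vocabulary, and the distance correlation as the answer to the company's question.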